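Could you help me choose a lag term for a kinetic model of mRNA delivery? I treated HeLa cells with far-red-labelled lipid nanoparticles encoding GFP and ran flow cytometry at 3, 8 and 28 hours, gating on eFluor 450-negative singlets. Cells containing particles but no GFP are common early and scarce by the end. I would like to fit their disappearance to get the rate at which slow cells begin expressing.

Hold off on fitting, because your model assumes those cells turned green. Some may have died and left the sample. Lipid nanoparticles can quickly produce a damaged subset with ordinary-looking uptake and negligible expression, and about half of it can slip through an eFluor 450 gate.

1. Most importantly, overlay your particle-positive, GFP-negative events on scatter at each time. Look for a cluster with less forward scatter than untreated cells but similar side scatter.
2. Repeat the time course with unfixed samples. Use 5 µg/mL propidium iodide plus titrated Annexin V in calcium-containing binding buffer for 15–30 minutes in the dark at room temperature. Dilute with binding buffer and read without washing. Expect these to label almost the whole damaged subset.
3. Compare your dye alongside them, since its weakness is established for just one cell line and concentration.
4. Fit only stain-negative cells in the main cluster, and tabulate the damaged cells separately.
5. Collect absolute counts at every harvest, because a falling percentage cannot distinguish catching up from cell loss.

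Add a slow-cell term only if the healthy population still needs one.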